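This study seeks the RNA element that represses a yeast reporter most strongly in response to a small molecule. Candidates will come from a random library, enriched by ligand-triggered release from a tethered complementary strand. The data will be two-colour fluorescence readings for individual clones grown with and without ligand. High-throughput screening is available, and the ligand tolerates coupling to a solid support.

Because release-based selection disfavours aptamers that sequester their docking sequence, the top regulator could be missing from those candidates. We will therefore analyse a parallel column SELEX arm. Each clone's score will be its reporter-to-control ratio without ligand divided by that ratio with ligand. Arms will be judged by their best confirmed clone, and no pool will be dropped for a low median. Late column pools will receive about 3/f assays, where f is the rarest hit frequency we aim to detect. As support for this approach is sparse, we will check whether column hits actually hybridise poorly.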